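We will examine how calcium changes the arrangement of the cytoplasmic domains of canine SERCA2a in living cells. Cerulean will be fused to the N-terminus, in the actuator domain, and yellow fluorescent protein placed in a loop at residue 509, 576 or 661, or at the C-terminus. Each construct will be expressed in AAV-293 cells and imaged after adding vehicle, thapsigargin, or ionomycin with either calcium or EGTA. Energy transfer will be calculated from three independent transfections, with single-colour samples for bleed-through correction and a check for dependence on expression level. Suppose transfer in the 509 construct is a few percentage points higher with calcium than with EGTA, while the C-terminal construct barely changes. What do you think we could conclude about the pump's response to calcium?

If this result misled me despite clean controls, I would suspect that the treatment had changed the fluorophores themselves. Ionomycin exchanges calcium for protons, YFP is quenched by acid, and neither bleed-through correction nor an expression check would reveal that. But calcium loading tends to acidify the cytosol, which should reduce transfer, whereas I see an increase. The C-terminal construct also carries the same fluorophores in the same compartment. Provided it has appreciable baseline transfer, its stability argues against a general optical effect large enough to explain the result.

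I also wonder whether the tags simply rotate. A few percentage points corresponds to only a few ångströms, so orientation could contribute. Flexible attachment should soften that effect, and rotation would still reflect a structural response, so it mainly limits how precisely I can assign a distance.

I would conclude that calcium rearranges the cytoplasmic headpiece, most likely bringing the actuator domain and the nucleotide-binding domain, which carries residue 509, closer together on average. The actuator-to-C-terminus measurement shows little net change, which does not prove that either end stays still. Because these pumps are cycling with ATP present, I would describe a shift towards more compact conformations rather than one particular calcium-bound structure.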